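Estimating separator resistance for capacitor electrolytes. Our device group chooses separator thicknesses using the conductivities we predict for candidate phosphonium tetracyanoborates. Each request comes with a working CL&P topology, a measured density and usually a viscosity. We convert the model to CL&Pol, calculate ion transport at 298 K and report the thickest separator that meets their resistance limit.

1. Replace inherited CHELPG anion charges with atomic dipole moment corrected Hirshfeld (ADCH) charges, calculated from the optimized wavefunction in Multiwfn. CHELPG can pass fixed-charge checks yet clump the polarizable anions, leaving diffusion some four to seven times too low. We could then reject a usable electrolyte.
2. Average equivalent atoms, set the unscaled total to −1, and only then attach Drudes. This keeps each core–Drude sum at its ADCH value.
3. Restrict Lennard-Jones well-depth scaling to cation–anion pairs and inspect the output file. Weakening like-ion attraction too inflates mobility by an order of magnitude or more.
4. Check anion–anion contacts, density and diffusion, because few liquids support this procedure. Without diffusion measurements, check the mobility ranking against a related liquid of known viscosity.
5. Calculate conductivity σ from the collective charge displacement, which includes ion correlations. Report L_max = R_max σA/N_M, where R_max is the resistance limit, A is the area and N_M is the separator's MacMullin number. Any conductivity error passes proportionally into this thickness.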